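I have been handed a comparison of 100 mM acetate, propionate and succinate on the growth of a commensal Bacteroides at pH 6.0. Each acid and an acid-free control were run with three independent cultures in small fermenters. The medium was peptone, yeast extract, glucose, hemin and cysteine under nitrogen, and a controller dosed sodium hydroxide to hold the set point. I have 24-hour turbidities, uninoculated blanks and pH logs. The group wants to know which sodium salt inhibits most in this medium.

Before I divide anything by the control, is there something in these vessels that could distort the ranking? In tube experiments, I would worry about the strong buffer added to hold pH. Something like 100 mM phosphate can leave growth untouched by itself, yet greatly strengthen an acid's inhibition or turn stimulation into inhibition. An acid-free control cannot reveal that, so I would need each acid without added buffer and at several buffer concentrations.

Here, though, the controller held the pH, and the recipe contains no added buffer. There is no buffer addition to interact with the acids, and a buffer series would answer a question nobody has asked. The ordinary comparison is right.

I will confirm from the logs that the set point held, subtract the matching blanks, and divide each turbidity by that of the same culture's acid-free control. Then I will fit corrected turbidity against treatment, with culture as a block, and report the ranking with confidence intervals for these salts at 100 mM and pH 6.0.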